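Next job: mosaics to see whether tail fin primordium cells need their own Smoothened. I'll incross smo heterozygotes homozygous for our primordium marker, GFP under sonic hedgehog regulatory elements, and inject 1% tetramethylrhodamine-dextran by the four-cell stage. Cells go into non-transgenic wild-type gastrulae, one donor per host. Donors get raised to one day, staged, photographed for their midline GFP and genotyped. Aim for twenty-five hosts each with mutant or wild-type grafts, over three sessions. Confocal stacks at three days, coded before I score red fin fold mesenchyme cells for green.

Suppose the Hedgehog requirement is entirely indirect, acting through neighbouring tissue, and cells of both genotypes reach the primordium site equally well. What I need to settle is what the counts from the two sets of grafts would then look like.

The two sets of counts should look alike. Among red fin fold mesenchyme cells at the primordium site, about the same fraction should be green whether the donor was mutant or wild type. Red cells elsewhere in the fin fold should be mostly GFP-negative in both sets.

If Hedgehog acts only through neighbouring tissue, it is the neighbours that need Smoothened, and the wild-type host supplies them. A mutant cell arriving at the site gets the same secondary signal as a wild-type cell and can switch on the marker. Every donor carries the transgene and no host does, so green cells must be graft-derived. A requirement within the cells themselves would instead leave red mutant cells at the site with little or no green.

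Could using sonic hedgehog regulatory elements make the reporter fail in mutant cells regardless of their fate? That would need the transgene to be silenced or to depend on the cell's own Hedgehog reception. These elements report expression of the ligand, which the early midline makes without Smoothened, and the donor photographs will confirm that each donor has a working transgene. A direct need for reception in the primordium is excluded by the premise, so the prediction stands.

Absolute counts will vary widely with graft size and placement, and some hosts will have no red cells at the site. Those hosts say nothing about marker activation. I'll calculate the green fraction for each informative host and compare genotypes with the host as the replicate, keeping track of session. Only a quarter of donors will be mutant, so twenty-five mutant grafts means roughly a hundred transplants before losses. I expect overlapping distributions, with clear red and green double-positive cells in both groups.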